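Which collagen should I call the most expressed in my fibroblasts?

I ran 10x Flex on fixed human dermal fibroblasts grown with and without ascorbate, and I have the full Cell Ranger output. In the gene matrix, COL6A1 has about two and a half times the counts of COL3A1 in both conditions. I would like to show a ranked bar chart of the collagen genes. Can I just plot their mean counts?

That chart could rank your collagens backwards. Flex sums about three probe pairs per gene, and these can differ more than a hundredfold, so one may supply nearly everything. At equal abundance, one working probe versus three could explain your gap.

Open the raw probe-by-barcode matrix, keep real cells, and pool both conditions. Compute each probe's mean, including zeros. Consider dropping probes below 20% of their gene's best, averaging the rest within each cell, and then normalizing. This heuristic has no proven accuracy benefit, so compare both rankings and treat any reversal as unresolved.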